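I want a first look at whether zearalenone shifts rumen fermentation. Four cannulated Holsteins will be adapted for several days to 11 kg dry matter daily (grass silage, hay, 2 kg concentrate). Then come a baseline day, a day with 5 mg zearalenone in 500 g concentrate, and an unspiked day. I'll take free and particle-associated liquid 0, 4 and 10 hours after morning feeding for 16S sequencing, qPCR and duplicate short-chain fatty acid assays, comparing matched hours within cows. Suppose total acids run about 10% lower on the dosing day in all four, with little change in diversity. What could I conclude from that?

The baseline diet is unlikely to be entirely free of zearalenone, since silage and cereals often carry some. At a rough background of tens of micrograms per kilogram, though, 11 kg supplies a few tenths of a milligram daily, spread over meals. The 5 mg bolus is around ten times that or more. Matching it would take about 450 µg/kg across the whole ration, which is unlikely for sound grass silage, hay and a little concentrate. The background is also present on all three days, so the contrast stands.

A 10% fall in all four cows would be preliminary evidence that an acute dose lowers ruminal short-chain fatty acid concentrations without broadly restructuring the community. Stable diversity fits, because activity can change within hours while DNA profiles lag. Report each cow's matched-hour differences, with four as the sample size, and describe the result as concentration, which reflects absorption and dilution as well as production. Since all cows share one dosing day, a rebound on the unspiked day would strengthen the attribution.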